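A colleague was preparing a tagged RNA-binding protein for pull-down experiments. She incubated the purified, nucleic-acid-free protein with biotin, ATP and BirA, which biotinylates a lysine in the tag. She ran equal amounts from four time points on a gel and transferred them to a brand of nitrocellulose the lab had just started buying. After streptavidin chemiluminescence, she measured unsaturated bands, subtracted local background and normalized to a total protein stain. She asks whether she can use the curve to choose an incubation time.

Her analysis is appropriate. A new brand of nitrocellulose deserves attention when the biotin is on RNA, as in CLIP imaging, because products differ in how much non-crosslinked RNA they hold alongside crosslinked complexes. That situation calls for matched samples with and without UV.

Her preparation contains no RNA, however, and BirA puts the label on the protein itself. RNA retention therefore cannot contribute to these bands. She should plot normalized intensity against time as intended and choose the earliest time at which labelling levels off.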